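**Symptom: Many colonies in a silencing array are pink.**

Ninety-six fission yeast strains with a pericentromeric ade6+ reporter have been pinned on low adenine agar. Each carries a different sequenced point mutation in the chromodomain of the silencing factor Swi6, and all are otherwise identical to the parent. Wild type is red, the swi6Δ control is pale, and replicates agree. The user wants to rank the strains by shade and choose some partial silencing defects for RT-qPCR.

**Action:** Rank them by shade as planned. Pink is a poor guide in a library of deletions in unrelated genes, probably because many of those genes affect pigment by other routes. In that setting, you would shortlist the top two of four growth classes on medium without adenine. These strains, however, differ only within one silencing protein, so there is no assortment of unrelated defects to clutter the pink class. Intermediate colour can reasonably be read as partial loss of Swi6 function. Pick strains across the range of pinks and measure their transcripts.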